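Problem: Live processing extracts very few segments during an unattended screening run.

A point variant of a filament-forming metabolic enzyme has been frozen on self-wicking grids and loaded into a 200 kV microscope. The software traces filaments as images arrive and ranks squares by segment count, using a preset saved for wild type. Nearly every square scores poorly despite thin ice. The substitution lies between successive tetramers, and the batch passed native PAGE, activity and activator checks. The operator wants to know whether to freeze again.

Likely cause: The ice may be full of separate tetramers, which the preset ignores. A changed contact residue can prevent filaments while the batch checks stay normal. Free units may remain active and regulated, and oligomers in a gel do not establish filaments in ice.

Action: Keep the grids and stop ranking by segment count. Reprocess the saved images with a blob picker sized to one tetramer, using a box 1.5–2 times its longest axis. Run a larger pick for pairs. Leave helical symmetry off, and examine raw images and reference-free classes. Restore tracing only if you see filaments.

Confirmation: Freeze wild type on the same device, matching buffer and concentration. If it also lacks filaments, investigate the preparation conditions. Melt both proteins and subtract the wild-type midpoint from the variant's. A clear drop is another warning, though it can also reflect a looser fold. Mass photometry can help separate weak association from grid damage.

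Limits: This advice rests on limited imaging, and some contact variants still polymerize. Screen each ligand condition separately after checking solubility.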